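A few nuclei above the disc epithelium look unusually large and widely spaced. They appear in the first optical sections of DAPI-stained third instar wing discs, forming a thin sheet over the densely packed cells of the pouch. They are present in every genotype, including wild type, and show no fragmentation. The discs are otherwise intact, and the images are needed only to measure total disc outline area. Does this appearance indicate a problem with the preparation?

No, those are almost certainly the nuclei of the peripodial epithelium, a normal part of the wing disc. The disc is a flattened sac, with tightly packed columnar cells on one side and a thin squamous layer on the other. The squamous cells are broad and flat, so their nuclei look large and widely spaced, and they appear first when that side faces the objective.

They will not affect your outline measurement, so use the images as they are. Trace or threshold the outer edge on a maximum projection, treating every disc the same way and excluding any attached trachea or other discs. Keep the mounting consistent too, ideally with a spacer, because coverslip pressure can spread a disc and increase its apparent area.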